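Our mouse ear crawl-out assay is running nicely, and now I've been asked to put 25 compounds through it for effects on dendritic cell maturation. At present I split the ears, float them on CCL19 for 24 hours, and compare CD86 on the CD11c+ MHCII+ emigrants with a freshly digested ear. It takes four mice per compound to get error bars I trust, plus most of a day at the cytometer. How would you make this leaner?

I'd screen the compounds on cultured dendritic cells and save the ears for the best three to five. Crawl-out selects cells that have already matured, so CD86 has little room to rise, and an inhibitor may simply give you fewer emigrants.

- Grow bone marrow cells in Flt3L for eight to nine days. One mouse should cover the whole set. GM-CSF cultures also work, but contain many macrophages.
- Plate 50,000 to 100,000 cells per well in 96-well plates. Test three concentrations, such as 0.1, 1 and 10 µM, in duplicate, with and without submaximal LPS to catch both inhibitors and activators.
- Include vehicle and dexamethasone controls on each plate, and repeat with three separate mice.
- After 18 to 24 hours, stain in the plate for viability, CD11c, MHCII and CD86, and use a plate loader if available.

For confirmation, treat one ear and give the other vehicle, since pairing removes variation between mice. Vehicle emigrants are the proper comparator, so you can drop the routine fresh digest. Add counting beads to reveal effects on migration.

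If everything must be tested in skin, distribute the four ear halves from each mouse across one vehicle and three compounds, balancing dorsal and ventral halves across repeats. That takes about 36 mice for four replicates instead of 100, provided a single half yields enough cells.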